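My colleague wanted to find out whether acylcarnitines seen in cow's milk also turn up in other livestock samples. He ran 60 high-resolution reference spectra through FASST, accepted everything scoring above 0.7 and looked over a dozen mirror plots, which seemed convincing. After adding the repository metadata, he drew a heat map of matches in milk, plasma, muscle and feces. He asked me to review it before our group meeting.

Recalculate the cosine for every hit from its raw spectrum, then redraw the map. FASST works on simplified spectra, so passing its cutoff only makes a scan a candidate. Acylcarnitines share a few strong fragments, and scans can agree on those while differing elsewhere. Most of the hits could disappear even though a dozen looked good.

Pull the scans through a spectrum resolver and put aside any that fail to load. With the peak lists unfiltered and scaled the same way, make one-to-one pairs within 0.02 Da. Add up the products of paired intensities, then divide by √(Σa² × Σb²), taking those sums over all intensities in each spectrum. Begin by retaining scores above 0.7 with three or more paired ions. Use borderline mirror plots to tune the cutoffs, and review two-ion cases manually.

Note the surviving share for each reference, since one correction factor may not suit them all. Then compare the old and new maps, and check whether tissue differences follow instrument type. Noisy spectra of real compounds can fail, so an empty cell does not establish absence.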